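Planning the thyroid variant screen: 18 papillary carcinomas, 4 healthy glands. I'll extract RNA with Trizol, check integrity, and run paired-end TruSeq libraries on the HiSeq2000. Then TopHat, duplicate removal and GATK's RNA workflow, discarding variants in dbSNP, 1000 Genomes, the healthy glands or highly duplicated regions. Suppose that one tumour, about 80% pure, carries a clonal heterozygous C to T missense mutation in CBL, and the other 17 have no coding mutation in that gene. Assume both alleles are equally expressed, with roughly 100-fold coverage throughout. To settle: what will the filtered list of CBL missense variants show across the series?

At 80% purity, with equal allele expression and similar CBL expression in tumour and stroma, about 40 of your 100 reads should carry T. Reference mapping bias won't cancel between alleles, but one mismatch costs few reads, and you would have to lose most of them to miss the call. C to T also isn't the signature of common A-to-I editing.

The healthy glands differ from the tumours in genetic background, so subtracting them removes shared artefacts but leaves private germline variants. That matters across the transcriptome, and means that you would need matched normal DNA to prove somatic origin. Here, though, you've specified no coding mutation in the other 17, and sporadic errors should rarely reach a callable fraction at this depth.

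The database filter could remove a real mutation, because dbSNP includes some somatic and disease alleles. That requires your particular change to be listed, which is a concern for known CBL hotspots but unlikely for an arbitrary missense change. A glance at the discarded calls would cover it.

You should expect one CBL missense variant, the C to T change, called heterozygous at roughly 40% in that one tumour, with none in the other 17.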